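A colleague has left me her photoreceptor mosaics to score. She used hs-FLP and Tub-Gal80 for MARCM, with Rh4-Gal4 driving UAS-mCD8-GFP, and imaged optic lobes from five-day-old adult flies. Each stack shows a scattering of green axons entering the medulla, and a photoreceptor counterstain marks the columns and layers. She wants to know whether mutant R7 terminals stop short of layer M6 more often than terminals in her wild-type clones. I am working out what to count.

I should score every clearly resolved green R7 terminal in the usual way, with no bundle subtracted. The extra projection I would worry about belongs to larval preparations with GMR-Gal4, where Bolwig's nerve lights up despite Tub-Gal80 and resembles a clonal axon passing the lamina. These are adults, and Rh4-Gal4 labels a subset of R7 cells. The larval organ does persist as the adult eyelet, but that does not express Rh4. I have no reason to expect its axons in the green channel.

I will hide the genotype labels, locate M6 from the counterstain and neighboring columns, and follow each labeled axon to its tip. Each goes down as ending short of M6, within it or beyond it. Axons that leave the imaged volume are unscorable in either group.

For each fly, I will divide short terminals by all scored terminals, then compare mutant and control animals. If a brain has just one labeled R7 axon, that axon counts too.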